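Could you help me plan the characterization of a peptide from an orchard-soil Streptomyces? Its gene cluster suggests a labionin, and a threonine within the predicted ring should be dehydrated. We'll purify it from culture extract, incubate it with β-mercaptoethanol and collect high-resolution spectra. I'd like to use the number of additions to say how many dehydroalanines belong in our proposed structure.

Each 78.01 Da step arises when one thiol adds across a dehydro residue's double bond, and the step is identical for dehydroalanine and dehydrobutyrine. The latter is often dismissed as too slow. Yet in at least one scaffold it reacts under mild conditions when it directly follows labionin's central residue, despite being unreactive in a linear version. Whether that extends to your scaffold or position is unknown, so counting additions could put a nonexistent dehydroalanine in your structure.

I would divide the material as follows. Alkylate one portion with iodoacetamide, where a gain of 57.02 Da reveals free cysteine. Fragment another and look for suppressed cleavage across the predicted rings. Most importantly, hydrolyze and derivatize a third for LC-MS, to learn whether you have labionin or the equal-mass combination of lanthionine and dehydroalanine.

If nothing adds, don't delete dehydrobutyrine from the proposal, as it may be unreactive or crosslinked. NMR shows the free residue, and hydrolysate LC-MS shows a crosslink. Assign dehydroalanines only after the cysteine status and ring type are settled.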